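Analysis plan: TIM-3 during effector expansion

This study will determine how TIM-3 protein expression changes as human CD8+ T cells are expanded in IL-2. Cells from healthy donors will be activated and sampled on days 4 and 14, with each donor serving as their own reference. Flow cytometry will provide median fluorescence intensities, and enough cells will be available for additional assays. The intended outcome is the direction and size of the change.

We will measure surface and total TIM-3 in parallel. Late effectors can retain much of this protein intracellularly, so surface staining alone could report a loss during an overall gain.

Each sample will receive fixable viability dye and anti-CD8 before being halved. Both halves will be stained with saturating anti-TIM-3 for 30 minutes on ice, washed, fixed in 2% paraformaldehyde for about 15 minutes, washed, permeabilized and serum-blocked. One half will receive the same conjugate for another 30 minutes, and the other will receive buffer. Both will be washed twice before acquisition.

Subtracting identically processed fluorescence-minus-one medians will give total signal T and surface signal S, respectively. We will report T(day 14)/T(day 4) and S(day 14)/S(day 4) for every donor. Conclusions about overall expression will rest on T. A declining S/T will serve only as a relative index of inward redistribution.

Because the supporting evidence is limited and this assay needs validation, we will check epitope and fluorophore survival, titrate the second stain against TIM-3-negative cells, and confirm totals by whole-cell immunoblot.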